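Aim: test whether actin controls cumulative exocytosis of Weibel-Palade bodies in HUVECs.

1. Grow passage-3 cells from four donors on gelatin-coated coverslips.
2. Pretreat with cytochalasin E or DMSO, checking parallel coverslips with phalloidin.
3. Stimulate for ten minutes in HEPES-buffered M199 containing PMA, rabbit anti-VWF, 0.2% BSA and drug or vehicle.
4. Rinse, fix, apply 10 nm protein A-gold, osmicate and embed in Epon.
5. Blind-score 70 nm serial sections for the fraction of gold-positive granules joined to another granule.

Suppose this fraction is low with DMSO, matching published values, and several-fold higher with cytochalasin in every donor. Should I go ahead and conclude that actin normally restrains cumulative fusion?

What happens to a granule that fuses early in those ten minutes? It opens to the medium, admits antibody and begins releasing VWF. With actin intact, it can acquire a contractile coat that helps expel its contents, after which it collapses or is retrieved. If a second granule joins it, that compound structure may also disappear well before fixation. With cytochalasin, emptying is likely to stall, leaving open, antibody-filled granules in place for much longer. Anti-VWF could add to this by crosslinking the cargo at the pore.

Is the antibody then only a label? With actin intact, contraction may push VWF out despite the crosslinking. Without antibody, a drug-treated granule may still release its cargo slowly. Only the cytochalasin arm suffers both obstacles, so its granules could become plugged, resist retrieval and remain targets for further fusion. Lingering alone need not make granules join, and the increase could require this combination. DMSO values would still look normal, and every donor would repeat the effect.

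I would not yet conclude that actin restrains cumulative fusion. I would run cytochalasin and DMSO each with and without anti-VWF during stimulation, labelling external VWF after fixation without permeabilisation. If the increase disappears without antibody, it depended on trapped cargo. If it survives, the drug has an effect of its own.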